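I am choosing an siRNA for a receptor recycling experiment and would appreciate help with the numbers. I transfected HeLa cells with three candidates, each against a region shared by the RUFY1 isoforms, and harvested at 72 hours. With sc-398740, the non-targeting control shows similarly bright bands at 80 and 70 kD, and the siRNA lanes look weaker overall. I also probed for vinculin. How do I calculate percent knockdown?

Exclude the 70 kD band from every measurement, including your background regions. Although it lines up with short RUFY1, the band this antibody produces there in HeLa is non-specific and resists RUFY1 depletion. Since your control bands are about equal, summing them would make a perfect siRNA seem only about 50% effective.

Draw matching rectangles around the 80 kD position in all lanes. If the bands touch, repeat the gel with a longer run. Display the bands as bright on dark, and multiply each rectangle's area by its mean intensity above background. Divide by the corresponding vinculin value to get R. Percent knockdown is then 100 × (1 − R / mean control R), using controls from the same blot.

Record this as depletion of long-isoform RUFY1. Showing loss of total RUFY1 takes another antibody, validated for both forms, since some short isoform could be hidden at 70 kD.

This behavior has not been widely checked across lots, but your own lanes can confirm it. Look for a steady lower band wherever the upper one has nearly vanished.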